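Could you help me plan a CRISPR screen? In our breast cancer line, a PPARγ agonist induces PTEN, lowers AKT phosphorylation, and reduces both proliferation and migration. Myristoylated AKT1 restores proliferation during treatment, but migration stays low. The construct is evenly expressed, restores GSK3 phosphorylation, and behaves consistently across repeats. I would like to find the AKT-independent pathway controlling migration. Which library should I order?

Knock down AKT1, AKT2 and AKT3 separately before ordering anything. PTEN restrains all three and you restored only one, so migration may depend on a relative that is still inhibited. GSK3 is a shared substrate, and its recovery cannot exclude this.

Confirm that each knockdown spares the other isoforms, skipping any your line does not express, and measure both outputs together. Look for proliferation following AKT1 while migration follows another member. If single knockdowns leave migration intact, combine them.

Alongside this, try two distinct pan-AKT inhibitors without the agonist. Also knock down PPARγ and PTEN, each in turn, during treatment. A weaker response places migration downstream of them, although PTEN affects more than AKT.

If these tests agree, the agonist probably slows migration through the other isoform. Check by expressing its active form during treatment, and aim any screen downstream of it. A screen for an AKT-independent route becomes worthwhile if verified pan-AKT inhibition spares migration, or if restoring all relevant isoforms still fails.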